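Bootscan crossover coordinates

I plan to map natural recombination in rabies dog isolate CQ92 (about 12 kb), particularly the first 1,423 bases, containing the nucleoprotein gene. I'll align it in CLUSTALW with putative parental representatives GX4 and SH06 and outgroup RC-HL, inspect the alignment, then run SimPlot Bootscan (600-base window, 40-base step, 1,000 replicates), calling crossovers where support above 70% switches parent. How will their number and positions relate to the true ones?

Bootscan builds trees from each 600-base window and plots their support at the window's midpoint. A window spanning a crossover contains sites favouring both parents, and support changes sides when the balance of those sites tips. The 40-base step sets the spacing of the plotted points, but neighbouring windows share 560 bases, so it does not give 40-base resolution.

For one crossover between two long tracts, this works reasonably well. The curves cross near the true position, displaced according to how unevenly the informative sites fall, plausibly by tens of bases to a couple of hundred.

The concern is whether the window could average away a shorter tract. With evenly spaced informative sites, one under roughly 300 bases never makes up most of any window. It may cause a dip in support without lifting the other parent above 70%, so both its crossovers go uncounted. Somewhat longer tracts can also fail that threshold. This matters here because 1,423 bases is only about 2.4 window lengths, so even three or four crossovers would create tracts near that limit. A crossover within about 300 bases of the alignment's start may also be missed. More bootstrap replicates cannot recover that detail.

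To check, list the informative sites at which CQ92 groups with GX4 or SH06, repeat the scan with noisier but finer windows of 200–300 bases, and test candidate boundaries with a site-based method such as maximum chi-square. Report each breakpoint as an interval at least as wide as the gap between its flanking informative sites.

Assuming the parental signal is real, your count will be a minimum. It should be right if all the tracts are long, but closely spaced crossovers will tend to vanish in pairs, and those you detect will have only approximate positions.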